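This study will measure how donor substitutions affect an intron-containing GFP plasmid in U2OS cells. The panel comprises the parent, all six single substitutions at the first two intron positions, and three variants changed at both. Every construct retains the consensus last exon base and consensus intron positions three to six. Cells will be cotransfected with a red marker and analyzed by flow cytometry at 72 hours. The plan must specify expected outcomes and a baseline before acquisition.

Both flanks remain at consensus throughout the panel, which probably preserves U1 recognition after one donor change. We therefore predict substantial positive fractions for the single mutants, potentially nearing the parent's, however rare their donors are in genomes. Treating them as baseline would subtract real signal.

Because silencing requires two hits, only double mutants will be eligible as dark controls, once shown to match marker-only cells. We will report percent positive and intensity among red cells using one fixed GFP gate. These predictions derive from a single intron and will be checked for each construct.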